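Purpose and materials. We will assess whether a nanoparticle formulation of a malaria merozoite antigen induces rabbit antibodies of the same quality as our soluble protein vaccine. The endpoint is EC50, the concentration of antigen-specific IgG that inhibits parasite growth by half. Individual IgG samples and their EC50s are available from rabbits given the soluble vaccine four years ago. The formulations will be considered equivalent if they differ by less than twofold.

Allocation. One batch of rabbits will be randomized to nanoparticle vaccine, the original soluble regimen or negative control, sharing facility, immunization period and final-dose-to-bleed interval. The fresh soluble group is essential because cohorts can differ two- to threefold in potency, even when assayed together. Although that estimate rests on little evidence, such a shift would consume our entire margin.

Size. We will choose n per group so that t × s × √(2/n) is well below log 2, where s is the between-animal standard deviation of log EC50 and t is Student's critical value.

Measurement. Specific IgG will be quantified against one tag-free antigen and calibrated with affinity-purified IgG. Groups will be balanced across plates. Four-parameter logistic fits will give one EC50 per rabbit, with lower bounds for animals never approaching 50% inhibition.

Inference. Equivalence requires the confidence interval for the concurrent geometric mean ratio to lie within 0.5 to 2.

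Archive. Stored samples will remain separate. Departure from their original values will suggest drift or damage. If stable, departure from the fresh soluble group will suggest cohort or lot effects.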